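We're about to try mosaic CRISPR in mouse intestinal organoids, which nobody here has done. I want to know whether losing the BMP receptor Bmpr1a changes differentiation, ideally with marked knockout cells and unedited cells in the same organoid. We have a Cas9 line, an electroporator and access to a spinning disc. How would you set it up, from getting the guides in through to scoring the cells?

I'd make stable, fluorescently marked knockout and control populations, then reaggregate them into mosaics. Electroporated single cells mostly grow into clonal organoids, so mixing is the dependable route. Crucially, Noggin in standard medium blocks BMP signalling and would hide your phenotype, so remove it for the assay.

1. Clone two or three guides against early shared Bmpr1a exons, separately, into a piggyBac vector with a nuclear fluorophore and puromycin resistance. Put a neutral-locus guide in another colour. Check whether your Cas9 line already expresses GFP or needs Cre.

2. Grow organoids with Wnt3a or 3 µM CHIR99021 for two to three days, then dissociate to small clusters with TrypLE. Include 10 µM Y-27632 through recovery.

3. Electroporate a few hundred thousand cells with about 10 µg total DNA, including transposase. Optimise first with a fluorescent plasmid, starting from a published organoid programme for your instrument.

4. After three to five days, select with 1 to 2 µg/ml puromycin, keeping Noggin present. Confirm editing by amplicon sequencing, and loss of pSmad1/5/9 after an hour of BMP4.

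5. Mix small knockout and control clusters at about 1:4, pellet gently, incubate for 30 to 60 minutes at 37°C, and embed densely. Make control with control mosaics too. Aggregate overnight in low-attachment wells if few combine.

6. Once they bud without Wnt or CHIR, compare Noggin, no Noggin, and no Noggin plus 20 to 50 ng/ml BMP4 for 24 to 72 hours. Pilot this, since prolonged BMP depletes control stem cells.

7. Fix, clear and image whole mounts at 1 to 2 µm steps. Stain for Olfm4, lysozyme, Muc2, chromogranin A and Aldob, plus Apoa4 for BMP-responsive enterocytes.

Score marker-positive fractions per colour within each organoid, separating crypt and villus regions. Aim for 20 organoids per condition in three independent experiments, treating experiments as replicates.

If electroporation is poor, use lentivirus. Low-dose tamoxifen in Bmpr1a-floxed CreER reporter organoids is better for inducing clones within intact epithelium.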